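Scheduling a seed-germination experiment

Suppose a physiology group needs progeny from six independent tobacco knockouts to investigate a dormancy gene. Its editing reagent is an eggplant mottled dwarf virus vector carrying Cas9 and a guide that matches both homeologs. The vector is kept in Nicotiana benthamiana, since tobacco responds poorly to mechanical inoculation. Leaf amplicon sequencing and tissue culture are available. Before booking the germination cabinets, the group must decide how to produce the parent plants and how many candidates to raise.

The seed supply depends first on heavily edited leaves. Obtain them by grafting an N. benthamiana scion onto a tobacco rootstock that retains several leaves and buds. Under insect-proof containment, heal the union for seven days and then inoculate the scion. Although a tobacco scion might seem the better sink for virus, a rootstock gives approximately threefold more editing. The advantage has had little testing, and its presumed cause, wider infection, is unproven.

About five weeks after inoculation, sequence young symptomatic rootstock leaves and culture those with the highest proportion of indel reads. Do not treat that proportion as the plant yield. Regeneration appears to favor uninfected cells, so leaves at 50% promise only about 25% edited plants, and fewer complete knockouts.

Divide the number required by the expected fraction. At a cautious one knockout in seven, six parents need 42 regenerants on average, making 65 a sensible order. Allow seven to nine weeks for regeneration and rooting. Genotype all copies, self the knockouts, and confirm inheritance and virus loss before measuring germination.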